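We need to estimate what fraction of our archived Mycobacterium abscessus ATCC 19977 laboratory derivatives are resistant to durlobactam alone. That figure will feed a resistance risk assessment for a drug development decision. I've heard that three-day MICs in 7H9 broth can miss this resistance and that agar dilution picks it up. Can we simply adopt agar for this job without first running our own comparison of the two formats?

Yes. Durlobactam alone in the ATCC 19977 background is exactly where this holds. Loss of PonA1 lifts the MIC from about 8 to over 128 mg/L on 7H10 agar at five days, while the three-day 7H9 value moves twofold at most. Certain other mutants rise four- to eightfold on agar and merely double in broth. A doubling is within assay noise, so broth would count these strains as susceptible and make your risk estimate too reassuring.

Pour 7H10 into 48-well plates with a twofold drug series from about 1 to at least 128 mg/L, including wells without drug. Bring cultures to OD600 0.05 and spot 15 µL per well, with ATCC 19977 and any intermediate parent alongside. After five days (37 °C is suitable), read the lowest concentration with no visible growth.

I'd suggest scoring a repeatable fourfold increase over the parent as resistant. State the medium and day in your assessment, and don't present that fraction as a treatment failure rate. Go straight to agar for the whole archive.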